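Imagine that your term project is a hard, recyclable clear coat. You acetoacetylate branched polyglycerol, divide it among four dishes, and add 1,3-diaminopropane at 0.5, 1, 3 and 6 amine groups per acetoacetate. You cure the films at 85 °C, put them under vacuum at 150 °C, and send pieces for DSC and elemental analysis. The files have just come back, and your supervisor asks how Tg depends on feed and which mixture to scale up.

Most of you would predict a rise and then a plateau, since the oven removes spare diamine and exchange ties up the loose ends. For a long diamine, you would be right. But first ask what a loose end can reach. Count the atoms between the nitrogens and add three. Here you get six, a very comfortable ring. The free amine can apparently attack its own enamine and make a cyclic aminal. That site now joins nothing, and hot vacuum does not rescue it, even in a thin film. So expect Tg to rise, peak and fall.

Your second step is the one that decides the project. Your four dishes could miss the peak, so cast several more between 1 and 2.5, with a long diamine as a control. Plan to scale up near 1.0–1.2, or switch to the longer spacer if its Tg is high enough.

Third, take infrared spectra before and after the vacuum oven. You want the bands at 1739 and 1714 wavenumbers to give way to 1649 and 1597. If 1739 returns with a band near 1238, suspect aminal. Leftover acetoacetate would show 1714 too.

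Fourth, write down the breadth of each transition, because one number describes a broad step poorly.

Fifth, don't let elemental analysis persuade you. You can find about one nitrogen per acetoacetate well down the falling side of the curve. Swell the film or measure its rubbery modulus.

Finally, you wanted recyclability, so check exchange by fast scanning calorimetry. Cool at 0.005–0.1 kelvin per second, heat at 50–1000, and look above Tg for a second endotherm. Heavy overfeeding may erase it. For each event, plot ln(β/T²) against 1/T, where β is the heating rate and T its absolute temperature. The slope is −Ea/R.

Remember that the ring is a probable explanation drawn from one polymer. Your own curve must fix the optimum.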